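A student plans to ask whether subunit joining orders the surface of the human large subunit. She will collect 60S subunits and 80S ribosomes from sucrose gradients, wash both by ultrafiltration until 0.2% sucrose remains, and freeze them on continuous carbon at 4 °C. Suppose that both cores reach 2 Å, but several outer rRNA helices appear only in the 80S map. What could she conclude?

Model answer: The two samples undergo the same depletion of a solute, but they need not tolerate it equally. When an isolated component is more fragile than the complete assembly, identical handling can injure it alone, and the injury then looks like an effect of losing the partner. Such harm may arise at surfaces, affecting the outside while sparing the centre.

Assembled 80S ribosomes reportedly do without sucrose, whereas free 60S subunits can lose peripheral order at 0.2% and aggregate with none. Contact with the concentrator membrane or the air–water interface is a possible reason. Her comparison is therefore liable to exaggerate the ordering caused by joining. She can conclude only that the helices are less ordered in this preparation.

Neither carbon nor a 2 Å core excludes preparation damage, so she must test more sucrose before offering a biological explanation. She should concentrate fresh 60S subunits to about 2 µM in 12% sucrose, and dilute tenfold to 1.2% for freezing. She should then compare the two 60S maps at equal particle numbers, both filtered to about 6 Å, and ask whether the weak helices share a face that could touch an interface. Some mobility of the L1 stalk and expansion segments will remain, but any helix that returns without the 40S subunit points to an artefact.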